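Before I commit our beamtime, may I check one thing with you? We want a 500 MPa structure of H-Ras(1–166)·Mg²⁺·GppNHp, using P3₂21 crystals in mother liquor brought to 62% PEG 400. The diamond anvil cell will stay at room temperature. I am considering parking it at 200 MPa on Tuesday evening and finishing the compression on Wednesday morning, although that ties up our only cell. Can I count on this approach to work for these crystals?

Keep Tuesday night's hold at 200 MPa, because that is the step that puts your target within reach. Without it, continuous compression past 300 MPa wipes out the diffraction.

Yes, the approach works for your case. Your construct, nucleotide, space group, medium and temperature match the conditions in which it is known to give good diffraction at 500 MPa and beyond. That knowledge comes from a qualitative comparison, so I can't quote a success rate per crystal, and you should bring spares as you would for any loading.

On Tuesday, take a test image to make sure you are starting with a good crystal. Your 62% PEG 400 is within the workable range of 55–65%. Approach 200 MPa carefully to avoid overshooting, and leave the cell at room temperature. On Wednesday, verify the pressure, go up to 500 MPa and collect.

It has not been established whether a shorter pause, a very slow ramp or a wait at the target would serve equally well. Reserve the cell for the whole night.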